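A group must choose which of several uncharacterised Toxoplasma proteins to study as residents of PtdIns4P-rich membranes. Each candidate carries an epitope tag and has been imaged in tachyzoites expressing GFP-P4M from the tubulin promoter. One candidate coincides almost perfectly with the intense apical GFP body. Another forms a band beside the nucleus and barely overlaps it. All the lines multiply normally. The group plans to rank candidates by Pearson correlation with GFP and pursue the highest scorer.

A hasty ranking could favour trapped granule cargo and discard a true Golgi resident, because the reference body may have been produced by P4M.

Question 1: Why might excellent overlap identify the wrong protein?

Strong P4M expression can cause dense granule material to accumulate in a cluster of small vesicles, probably through PtdIns4P sequestration. Anything held there will correlate with GFP, while a trans-Golgi protein may score poorly. Normal multiplication offers no reassurance, since parasites tolerate the cluster.

Question 2: What steps give a trustworthy ranking?

1. Prepare each tagged line without a probe, with P4M, with non-binding P4M K568A and with the weaker binder GOLPH3.
2. Stain for the candidate, GRA3 and TgSORTLR, and keep acquisition settings fixed.
3. Using only GRA3, score granules as dispersed, clustered or absent in at least 50 vacuoles per condition in each of three replicates. Comparison with the probe-free line is the decisive test.
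4. Bin cells by total probe fluorescence. Reject bins with altered cargo, including any affected GOLPH3 bins.
5. Compare matching cell-cycle stages. P4M moves to the Golgi as division starts even though the cargo cluster remains.
6. Recalculate correlations in the accepted bins, and confirm that each candidate has the same distribution without a probe.

Question 3: How can they confirm an artefact, and what can they then claim?

Electron microscopy should resolve an induced cluster into vesicles roughly 150 nm wide, compared with about 250 nm for ordinary granules. They can also calculate the secreted GRA3 fraction as [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole]. Here I is mean intensity, A is area and membrane means the vacuole membrane. Expect affected parasites to secrete about half the usual fraction.

Candidates that overlap the probe in undisturbed cells merit follow-up. Overlap confined to the cluster establishes only presence in a probe-induced compartment.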